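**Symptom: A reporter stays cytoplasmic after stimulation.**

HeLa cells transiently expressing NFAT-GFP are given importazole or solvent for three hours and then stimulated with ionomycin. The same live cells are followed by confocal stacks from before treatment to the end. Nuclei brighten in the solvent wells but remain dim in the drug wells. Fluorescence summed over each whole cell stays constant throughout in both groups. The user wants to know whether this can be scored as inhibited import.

**Likely cause:** The drug is inhibiting nuclear entry, and routine scoring is appropriate.

**Alternative to consider:** A few hours of importazole can leave cells with less of a transiently expressed protein overall. Where that happens, a faint nucleus overstates the block, and its loss must be judged against the general decline using a similarly tagged non-nuclear protein. In this experiment, however, summed fluorescence is steady in the very cells being scored. The reporter is still there, and only its location differs between treatments, so no abundance correction is called for.

**Action:** Outline the nucleus and cytoplasm, subtract background, and plot the nuclear to cytoplasmic intensity ratio against time after ionomycin. Compare the rise between drug and solvent in at least three independent transfections, using healthy cells and identical acquisition settings. Record a reproducibly smaller rise as inhibition of import.

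**When conditions change:** Loss of total protein is seen in some systems and not in others. Look again at whole-cell signal, or blot whole lysate, whenever you switch construct, cell line or treatment schedule.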